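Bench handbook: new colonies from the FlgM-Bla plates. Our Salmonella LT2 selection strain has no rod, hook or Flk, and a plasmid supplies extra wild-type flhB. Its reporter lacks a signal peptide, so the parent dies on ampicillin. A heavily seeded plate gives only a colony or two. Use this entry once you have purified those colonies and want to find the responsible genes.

1. Delete fliP in a copy of each isolate and retest, because resistance only shows that β-lactamase reached the periplasm.
2. Sequence secY in those still resistant. With recessive flhB mutants masked, about half can be prl mutants, whose Sec channel accepts the unaltered reporter. Flagellar sequencing misses these.
3. Sequence fliQ, fliP and fliR in the others, because a partly faulty pore can switch on late export.
4. Delete fliK in pore candidates and expect sensitivity. This does not imply that FliK measured anything. It probably passes slowly enough to trigger FlhB without a hook.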